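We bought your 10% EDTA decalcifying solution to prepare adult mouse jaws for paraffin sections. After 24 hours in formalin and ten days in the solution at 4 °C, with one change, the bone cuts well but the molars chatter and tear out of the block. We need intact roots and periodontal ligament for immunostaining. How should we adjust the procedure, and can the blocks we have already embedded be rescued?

The molars are most likely still partly mineralised. Dense dentine and enamel clear more slowly than the surrounding bone, and ten cold days with one change is usually too little for adult jaws.

For the next batch, keep the 24 hour fixation, split the mandibles, and trim away muscle and the front of the incisor. Rinse, then use at least 20 volumes of EDTA at pH 7.2 to 7.4, about 15 to 20 mL per half jaw, with gentle rocking and changes every two or three days. Allow three to five weeks at 4 °C. Room temperature shortens this to roughly two or three weeks, but stay cold for sensitive or untested antigens.

Check the endpoint by X-ray or micro-CT, then allow two more days. Otherwise, include a spare jaw and test whether a fine needle enters its molar crown without grittiness. Wash for several hours before processing, since residual EDTA precipitates in alcohol.

If fully decalcified teeth still chatter, suspect hardening during processing and limit xylene and hot wax to about two or three hours each. A soft or greasy centre instead indicates poor infiltration and needs reprocessing. Cut at 5 µm with a fresh, firmly clamped blade.

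Your existing blocks can probably be rescued, although tissue already torn out is lost. For a few sections, soak the exposed face in EDTA for several hours or overnight, rinse, chill and cut, repeating as needed. For complete roots, melt off the wax, take the jaw through xylene and graded ethanols to water, and decalcify to the endpoint, probably another two or three weeks, before reprocessing. Try one block first alongside a staining control, as some antigens may weaken. Avoid acid surface decalcifiers for the same reason.

To keep the ligament attached during staining, use adhesive slides dried overnight at 37 to 42 °C, and try antigen retrieval overnight at 60 °C, because boiling often lifts tooth sections.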